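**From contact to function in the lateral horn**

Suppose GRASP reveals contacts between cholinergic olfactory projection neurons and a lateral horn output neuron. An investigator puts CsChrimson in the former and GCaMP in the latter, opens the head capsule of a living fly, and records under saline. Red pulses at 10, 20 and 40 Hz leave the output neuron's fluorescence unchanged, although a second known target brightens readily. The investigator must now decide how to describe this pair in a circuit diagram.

The customary reading is that the contact is nonfunctional, since the stimulus evidently works. This overlooks inhibition in the intact brain, which can erase one target's calcium response at every frequency tried while sparing its neighbor.

The informative next step is disinhibition. Bathe the brain for 15 minutes in 150 µM picrotoxin, which blocks GABA-A receptors and glutamate-gated chloride channels, together with 50 µM CGP54626, which blocks GABA-B receptors. Repeat the stimulation with both present, then also test the mixture with picrotoxin at 300 µM. Image the dendrites at the contact, because axonal signals may remain ambiguous.

These drugs make even unconnected cells spontaneously active. Flies lacking retinal or the CsChrimson driver must therefore receive the same bath, and only events locked to the light count.

A response absent from those controls supports a pathway that was suppressed, though not necessarily a direct one. Report it beside the saline result. The doses derive from a single connection and may need adjusting, so persistent silence leaves the question open.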